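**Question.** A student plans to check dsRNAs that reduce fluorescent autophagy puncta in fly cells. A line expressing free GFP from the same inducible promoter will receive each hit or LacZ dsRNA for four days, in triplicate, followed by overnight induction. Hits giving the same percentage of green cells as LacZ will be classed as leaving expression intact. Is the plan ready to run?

**Model answer.** Every well receives an intervention, including the reference. Any effect that the reference shares with the treatment therefore cancels. Sham eye sutures in rats illustrate this: they can raise pressure themselves, probably by tightening, and so mask the damage done by real ones.

Here, dim LacZ wells would let hits that merely deplete the marker pass as autophagy genes.

The plan needs an addition. On limited evidence, non-targeting dsRNA can itself reduce reporter expression, perhaps through one off-target match. Add untreated wells and a second, unrelated dsRNA, induced identically. Measure per-cell intensity too, since percentages can hide partial losses. Read "same as LacZ" as "no effect" only if all three agree across independent experiments, and replace LacZ if it alone falls short.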